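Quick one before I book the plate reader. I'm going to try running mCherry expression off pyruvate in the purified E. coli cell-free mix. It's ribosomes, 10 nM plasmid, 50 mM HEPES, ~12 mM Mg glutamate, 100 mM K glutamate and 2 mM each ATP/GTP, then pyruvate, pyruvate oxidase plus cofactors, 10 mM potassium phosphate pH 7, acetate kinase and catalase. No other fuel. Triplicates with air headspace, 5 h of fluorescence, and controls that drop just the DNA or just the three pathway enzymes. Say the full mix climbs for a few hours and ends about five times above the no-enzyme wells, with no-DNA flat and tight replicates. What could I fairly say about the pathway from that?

Following the energy through, pyruvate, phosphate and oxygen become acetyl phosphate, which acetate kinase uses to turn ADP into ATP. Some acetyl phosphate will hydrolyse, but that only lowers yield. I'm assuming your mix supplies the usual factors, tRNA, amino acids and CTP/UTP. The starting ATP and GTP can fund some translation, which your no-enzyme wells measure.

Phosphate could also bind magnesium and slow the ribosomes. At 10 mM it will take a share, but it is a required substrate, both arms start with the same amount, and hours of synthesis would rule out severe inhibition. At the other end, mCherry needs oxygen to mature, so the oxidase could leave some protein dark. Headspace helps in shallow wells, and any shortfall would shrink your difference. Dropping all three enzymes also removes catalase, but without the oxidase there is little peroxide, so that is unlikely to explain a fivefold gap.

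You could fairly say that the pathway works in this mix and supports about five times the DNA-dependent mCherry signal obtained from the starting nucleotides alone, as expected for ATP regeneration from pyruvate. That ratio isn't an ATP production rate, and maturation lag means fluorescence will keep climbing after synthesis stops. Go ahead and book the reader.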